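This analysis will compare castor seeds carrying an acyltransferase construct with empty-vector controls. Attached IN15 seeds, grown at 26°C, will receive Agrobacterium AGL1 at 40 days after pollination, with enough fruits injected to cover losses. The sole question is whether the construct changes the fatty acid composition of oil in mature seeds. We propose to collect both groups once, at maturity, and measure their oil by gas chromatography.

A single late harvest can mislead when the aim is to detect gene activity, because an early rise in a trace fatty acid can disappear, as it can with LfKCS under the glycinin promoter. That aim calls for sampling 5, 10 and 20 days after injection. Our question concerns only mature oil, so a change that has already vanished cannot alter the answer. We will therefore harvest once at maturity, confirm expression, compare with controls of the same age, and report whether the mature oil differs.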